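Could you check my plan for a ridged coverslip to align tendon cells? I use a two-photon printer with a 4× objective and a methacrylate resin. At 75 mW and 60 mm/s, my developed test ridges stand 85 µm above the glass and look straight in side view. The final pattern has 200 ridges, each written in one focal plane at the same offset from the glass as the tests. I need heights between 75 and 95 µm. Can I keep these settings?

Yes, keep them and expect ridges about 85 µm tall.

A single layer's height becomes misleading when you use it to decide how far apart to stack layers. With a low-magnification objective, layers that overlap on paper can distort or separate in the developer, possibly because they meet only through weakly cured margins. A stacked part therefore needs its spacing established with developed multilayer blocks.

Each of your ridges is written in one plane and attached directly to the glass. There are no joints between layers to fail, and your developed tests already represent the finished object. You can use their height directly.

1. Keep 75 mW, 60 mm/s and the same resin and glass treatment.
2. Locate the glass surface across the pattern and correct any tilt, since the focal offset affects ridge height.
3. Write the array and develop it as you did the tests.
4. Measure a few ridges at the centre and edges in side view.

If they fall between 75 and 95 µm, prepare the coverslip for culture as usual.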